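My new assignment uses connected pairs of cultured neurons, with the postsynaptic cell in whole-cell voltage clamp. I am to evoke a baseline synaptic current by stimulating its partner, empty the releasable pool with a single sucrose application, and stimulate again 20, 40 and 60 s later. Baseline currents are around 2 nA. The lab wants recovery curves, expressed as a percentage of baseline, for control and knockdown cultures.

My baseline precedes the sucrose, but every test follows it. Sucrose can raise access resistance, so later currents could look small even after full recovery. A doubling by 40 s is plausible, but too poorly documented to assume.

I will put a 5 mV hyperpolarizing step in the postsynaptic cell 100 ms before every stimulus, including baseline, and divide it by the peak capacitive current. Those resistances will accompany the curves. I will label the percentages as relative recovery, and confirm similar resistance changes and current sizes before comparing groups.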